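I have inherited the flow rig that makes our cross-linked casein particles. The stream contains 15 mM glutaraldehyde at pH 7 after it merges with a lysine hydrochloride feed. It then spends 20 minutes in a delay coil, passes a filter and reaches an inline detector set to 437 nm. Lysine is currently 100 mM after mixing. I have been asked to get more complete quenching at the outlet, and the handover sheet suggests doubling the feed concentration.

The coil fixes my time, so I need speed. A stronger feed also delivers more chloride, and that salt could slow things down even though overnight fractions would look fine.

I'll hold flow, pH and temperature steady and make repeat runs at 20, 50, 100, 150 and 200 mM after mixing. Another run gets 50 mM plus 150 mM NaCl. If its signal sinks toward the 200 mM signal, I can attribute at least part of the lag to salt.

I need particle-free liquid and a corrected baseline. For A∞, I'll keep filtrates for 24 hours, pass them through the same detector, and use the level where the high doses converge. Each setting then scores X = A(20 minutes)/A∞, and the highest wins.

My guess is about 50 mM, but that comes from sparse evidence in simple solutions. I'll keep the downstream wash and check that particle morphology stays stable. The detector cannot see colorless adducts, so a direct aldehyde test at the outlet gets the last word.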